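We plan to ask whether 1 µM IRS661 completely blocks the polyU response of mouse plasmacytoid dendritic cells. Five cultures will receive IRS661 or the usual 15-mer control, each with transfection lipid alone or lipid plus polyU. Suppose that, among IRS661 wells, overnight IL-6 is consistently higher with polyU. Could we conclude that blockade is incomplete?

A nominally inert comparator always makes me pause, because its own activity can distort the apparent size of an effect. In mouse maze tests, for instance, the control illumination alone can abolish novelty preference, probably by distraction, leaving no deficit to detect.

Your 15-mer may well be active. At 1 µM it can provoke IL-6 and IFN-α and heighten polyU-driven IL-6, so percentage inhibition calculated against it would be too high.

But it can mislead only through a comparison that includes it. Both sides of yours contain IRS661 and lipid, and they differ only in polyU. Nothing happening in the 15-mer wells can create that difference.

So yes. Analyse those wells as pairs within each culture, give the difference with its confidence interval, and report that some polyU-driven IL-6 persists at this dose.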